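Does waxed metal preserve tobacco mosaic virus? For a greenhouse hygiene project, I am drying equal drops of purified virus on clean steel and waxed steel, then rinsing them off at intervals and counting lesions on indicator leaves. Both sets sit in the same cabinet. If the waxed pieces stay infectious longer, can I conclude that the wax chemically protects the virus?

Each lesion count comes from a deposit whose size was set by wetting. Drops bead on wax, packing more virus into each square millimeter, and denser deposits tend to stay infectious longer without any chemical protection.

So match infectious units per wetted area first. Photograph the footprints, make each concentration equal to target density × footprint / drop volume, and report the unequal doses and drying times. This reasoning comes from work on glass and coated glass, so add a tenfold lower density on both surfaces to see how much it matters for yours.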